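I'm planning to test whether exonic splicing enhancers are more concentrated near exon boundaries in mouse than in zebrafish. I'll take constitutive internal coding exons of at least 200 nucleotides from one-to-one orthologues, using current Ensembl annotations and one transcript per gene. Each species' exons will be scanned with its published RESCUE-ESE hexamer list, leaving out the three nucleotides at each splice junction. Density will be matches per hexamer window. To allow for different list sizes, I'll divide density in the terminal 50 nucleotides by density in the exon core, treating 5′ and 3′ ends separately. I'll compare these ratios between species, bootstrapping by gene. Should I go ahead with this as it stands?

Most of your design holds up. A 200-nucleotide minimum leaves at least 94 nucleotides of core after trimming, so the regions cannot overlap, although your conclusion will apply only to unusually long internal exons. Dropping three nucleotides at each junction removes most of the exonic splice-site consensus. One transcript per gene prevents double counting, and bootstrapping by gene respects the dependence among exons. Sparse core counts are harmless if you pool matches before dividing.

The harder issue is what the hexamer lists do besides identifying enhancers. Dividing by core density cancels list size only if the hexamers in each list have, on average, the same positional behaviour. Nothing guarantees that. The lists were inferred statistically from each species' own exons, introns and splice-site strengths, so they can differ in base composition and in their proportion of false positives. Hexamers that are evenly distributed pull a ratio towards one, while A-rich hexamers will track any rise in adenine towards exon ends, whatever its cause.

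Imagine that enhancers are distributed identically in both species, with a true ratio of 1.4. A clean list would return 1.4, but a list drawing half its core matches from evenly distributed bystanders would return 1.2. With thousands of genes, your bootstrap could make that difference look decisive, because it resamples genes while holding the lists fixed. Since each species is measured with its own list, you could not tell a difference between genomes from a difference between lists.

I would change the comparison before running it, as this confounding could create or even reverse a modest effect. Scan both species with the hexamers common to the two lists as your primary analysis, then scan both with each complete list. A difference that keeps its direction throughout supports stronger boundary concentration of these motifs in one species, whereas one that follows the list does not.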